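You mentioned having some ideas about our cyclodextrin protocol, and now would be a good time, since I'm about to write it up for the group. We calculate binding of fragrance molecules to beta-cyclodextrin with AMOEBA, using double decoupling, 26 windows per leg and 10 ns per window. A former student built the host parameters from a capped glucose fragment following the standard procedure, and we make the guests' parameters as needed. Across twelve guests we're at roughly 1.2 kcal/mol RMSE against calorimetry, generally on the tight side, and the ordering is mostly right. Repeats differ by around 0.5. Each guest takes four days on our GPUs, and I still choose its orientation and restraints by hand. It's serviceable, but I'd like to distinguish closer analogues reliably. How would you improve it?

I'd add relative binding calculations for close analogues, since repeats differing by 0.5 kcal/mol will hide small differences. Transform one guest into another, bound and in water, starting with about 12 windows of 5 ns and three repeats. Shared errors partly cancel, and closed cycles check convergence. Keep double decoupling for two or three anchors. If your GPU build lacks dual topology, try three independent 4 ns runs per window instead.

Next, automate the setup. Start each guest in both cavity orientations, run 20 to 50 ns each, and set a flat-bottomed center-of-mass restraint just beyond the bound distances sampled, with the standard-state correction. If the guest doesn't flip, calculate each orientation separately, with an orientational restraint and its correction, and add the binding constants. Missing an equally good orientation costs 0.4 kcal/mol, and missing the better one costs more.

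That won't cure the overbinding, for which I'd suspect the host, since a single capped glucose represents the glycosidic linkage poorly. Simulate the empty host for 100 ns and compare its linkage torsions and ring puckers with NMR and crystal data. If they disagree, refit using a maltose fragment. If overbinding persists, try the host's oxygen quadrupoles at full strength, since the standard 0.7 scaling leaves glucose units too weakly hydrated. The effect on binding is uncertain, so judge it against your calorimetry.

Write up the current protocol now, and trial the changes on one well-ranked pair and one misranked pair before adopting them.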